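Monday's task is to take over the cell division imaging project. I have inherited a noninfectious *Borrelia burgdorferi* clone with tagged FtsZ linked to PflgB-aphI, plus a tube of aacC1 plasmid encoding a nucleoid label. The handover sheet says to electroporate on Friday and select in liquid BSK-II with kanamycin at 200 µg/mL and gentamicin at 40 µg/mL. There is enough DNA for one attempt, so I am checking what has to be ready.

The gentamicin dose is what I must fix. This clone's kanamycin cassette can push the inhibitory concentration from around 20 to around 80 µg/mL, so growth at 40 would not tell me that the plasmid went in. Friday will have to wait while I titrate gentamicin against the FtsZ clone itself, with unmarked and aacC1 strains for reference. I cannot assume that the approximate threshold fits our background. I will then select with the same kanamycin and at least 80 µg/mL gentamicin, raising it if that fails to suppress the clone.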